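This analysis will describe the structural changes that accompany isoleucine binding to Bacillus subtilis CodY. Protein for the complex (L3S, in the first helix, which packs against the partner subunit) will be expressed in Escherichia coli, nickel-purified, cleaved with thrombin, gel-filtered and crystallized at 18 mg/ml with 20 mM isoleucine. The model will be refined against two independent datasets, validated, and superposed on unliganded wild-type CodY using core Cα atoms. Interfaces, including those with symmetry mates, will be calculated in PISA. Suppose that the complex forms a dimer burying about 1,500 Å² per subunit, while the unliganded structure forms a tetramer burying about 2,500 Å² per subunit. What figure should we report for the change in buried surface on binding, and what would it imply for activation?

PISA measures the surface buried in whichever assembly crystallized, without identifying why it formed. Our structures differ in both ligand and sequence. L3S replaces a hydrophobic side chain with a small polar one in a helix that contacts the partner subunit, so it could itself alter association, particularly the weaker contacts between dimers. Independent datasets would share that effect.

We should therefore report no figure for the change on binding. The roughly 1,000 Å² per subunit is a difference between liganded L3S and unliganded wild-type crystals, and does not show that isoleucine activates CodY by splitting tetramers. That would require comparing wild-type protein with and without isoleucine, including its solution mass near cellular concentrations.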